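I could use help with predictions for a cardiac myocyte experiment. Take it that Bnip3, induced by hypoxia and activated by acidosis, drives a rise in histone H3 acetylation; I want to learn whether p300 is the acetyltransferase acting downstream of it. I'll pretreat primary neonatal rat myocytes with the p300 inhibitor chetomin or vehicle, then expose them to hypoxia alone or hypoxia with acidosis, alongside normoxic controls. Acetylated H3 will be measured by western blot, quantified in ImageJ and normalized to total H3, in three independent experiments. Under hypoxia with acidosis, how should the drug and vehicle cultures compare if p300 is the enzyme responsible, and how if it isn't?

I'll follow a myocyte through the experiment. During pretreatment it has oxygen and little Bnip3. Chetomin enters and disrupts the zinc-binding CH1 domain of p300, the surface on which HIF-1α docks. The acetyltransferase site lies in a separate domain, so the enzyme can still acetylate histones.

Then oxygen falls, and HIF-1α accumulates within minutes to hours. A vehicle-treated cell uses it to transcribe Bnip3 and builds up the protein over the following hours. A chetomin-treated cell can't recruit p300 or CBP properly to HIF, so it makes much less. When acidosis arrives, there is little Bnip3 to activate, and the cell never reaches the state I want to examine. Could enough escape to preserve the test? I doubt it, because blocking HIF-driven transcription is the drug's main action and Bnip3 is strongly HIF-dependent. A dose that spared Bnip3 would give me no reason to think p300 was inhibited.

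The same cell also induces its glycolytic genes less well. If acidosis depends on the culture's own acid production, the treated dish may stay less acidic, further weakening the stimulus. That would add to the problem, although it matters little if pH is imposed externally.

I therefore expect chetomin cultures to show less acetylated H3 than vehicle under hypoxia with acidosis, probably approaching the normoxic level, whether or not p300 is the downstream enzyme. The hypoxia-only and normoxic controls won't separate the possibilities, because neither has activated Bnip3.

I would instead let Bnip3 accumulate under hypoxia at neutral pH, then add a catalytic inhibitor such as A-485 shortly before acidifying, using deoxygenated medium and confirming matched Bnip3 and pH. If p300 or CBP is responsible, the acidosis-induced rise should disappear relative to inhibitor-treated controls. Otherwise it should persist, even from a lower baseline. Separate knockdowns, with Bnip3 expressed from a HIF-independent promoter, would distinguish p300 from CBP.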